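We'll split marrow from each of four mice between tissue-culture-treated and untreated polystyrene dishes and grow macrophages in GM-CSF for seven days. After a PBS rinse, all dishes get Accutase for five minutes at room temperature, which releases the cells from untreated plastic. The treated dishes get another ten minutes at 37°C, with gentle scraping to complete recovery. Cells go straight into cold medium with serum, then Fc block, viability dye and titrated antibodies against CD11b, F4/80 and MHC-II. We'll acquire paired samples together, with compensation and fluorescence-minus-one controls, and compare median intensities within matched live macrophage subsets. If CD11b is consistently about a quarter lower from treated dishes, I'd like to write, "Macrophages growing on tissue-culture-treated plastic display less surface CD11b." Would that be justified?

Splitting each mouse's marrow takes care of differences between animals, and paired acquisition with titrated antibodies and compensation covers the main instrument and staining problems. GM-CSF gives a mixture of macrophages and dendritic-like cells, and the plastic could shift that mixture, but comparing matched subsets largely deals with this. The viability dye removes cells that scraping has ruptured.

What about the survivors, though? Accutase releases cells because it contains proteases, and those can reach surface proteins that you intend to stain. One group gets five minutes at room temperature, while the other gets fifteen in total, ten of them warm, plus scraping. CD11b is part of an adhesion receptor, so it could lose its epitope, be internalised or be left on the dish in torn membrane. Warming and handling could also bring stored CD11b to the surface. I can't predict the net effect for your antibody clone, but nothing here rules out a change of a quarter.

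Cold serum-containing medium limits further digestion without restoring what has gone. Fluorescence-minus-one controls can't detect lost antigen, and steady F4/80 or MHC-II wouldn't clear CD11b, because proteins differ in their sensitivity. Agreement across four mice doesn't help either, since the harsher harvest accompanies the treated plastic every time.

The difference could therefore have arisen in the last ten minutes rather than over seven days, and the sentence wouldn't be justified yet. I'd give both dish types the same full Accutase exposure and scraping, keeping the released cells in the enzyme throughout. I'd also keep one parallel untreated dish per mouse on the short harvest, to see how much the procedure alone moves CD11b. If that effect is small and the gap between plastics persists with matched harvesting, you can write your sentence.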